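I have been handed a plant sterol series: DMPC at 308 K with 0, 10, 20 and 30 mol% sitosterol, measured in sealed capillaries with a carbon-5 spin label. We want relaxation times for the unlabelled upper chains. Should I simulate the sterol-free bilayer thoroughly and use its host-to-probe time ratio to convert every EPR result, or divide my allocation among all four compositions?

The first option calibrates a proxy at one end of a series and trusts it throughout. That works only if proxy and target respond in proportion. Otherwise, the converted values simply reproduce the proxy's trend under the target's name. If sitosterol slows my label more than it slows DMPC, I would report a steadily stiffening response in the chains' timing that really belongs to the nitroxide.

I have reason to suspect this. In simulated fluid DPPC, cholesterol strongly orders the upper chain while hardly shifting its effective correlation time, yet the nitroxide there slows about twofold. A probe roughly four times slower than its host becomes roughly eight times slower. Falling back on order would not rescue me, because a cone model at fixed diffusion predicts a host speed-up that is absent. The cause remains open, other labs see mixed results, and both my lipid and my sterol differ, so I need to check.

I will simulate all four. In each, I will calculate second-rank correlation functions for the cross products of the host's sn-2 carbon-5 C–H bonds and of the probe's N–C bonds. After confirming the plateaus, I will fit order and effective time separately, and calculate a fresh host-to-probe ratio for every composition.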